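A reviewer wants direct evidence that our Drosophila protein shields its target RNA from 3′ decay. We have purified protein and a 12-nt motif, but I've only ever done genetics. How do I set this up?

The experiment you want is an in vitro exonuclease protection assay. You bind your protein to a 5′-labelled RNA, add a 3′ exonuclease, and run the products on a denaturing gel. Naked RNA disappears, while shielded RNA leaves a shorter band ending just downstream of the motif.

Order an HPLC-purified RNA of about 50 nt with a 5′ fluorescent dye, containing roughly 10 nt of native sequence, your motif, and a 25 to 30 nt unstructured tail for the enzyme to grip. Order a motif-mutant version too. Commercial bacterial PNPase is a good first enzyme because it often stalls at tightly bound proteins, but it needs phosphate. RNase R is an alternative, though it displaces proteins more readily.

Start with 10 µl reactions containing 20 nM RNA in 20 mM Tris pH 7.5, 100 mM KCl, 2 mM magnesium chloride, 1 mM DTT and 0.1 mg/ml BSA, plus 5 to 10 mM phosphate for PNPase. Use RNase-free reagents and filter tips. First confirm binding on a native gel with 10 nM to 2 µM protein, then find the least enzyme that clears naked RNA in about 15 minutes at 25 °C.

For the real experiment, prebind for 20 minutes with saturating protein, add enzyme, and stop reactions at 0, 5, 15 and 30 minutes with an equal volume of formamide containing 20 mM EDTA. Heat, run on a 15% urea gel with size markers, and scan. Quantify the protected band as a fraction of input across three experiments.

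Include no protein, the mutant RNA, and protein without enzyme, which reveals nucleases in your prep. The mutant matters most, as it shows you aren't simply inhibiting the enzyme. With a different dye on it, you can test both RNAs in one tube.

If the protein binds but doesn't protect, PNPase may be loading on the tail and pushing it off. This varies between proteins, so check with wild-type and mutant RNAs ending 0 to 1 nt after the motif, scoring full-length survival. That only tests shielding of the very end, so also try yeast Dis3 for a stall on the tailed RNA. The protein may instead need partners. In that case, or if the reviewer means deadenylation, compare capped, polyadenylated wild-type and mutant RNAs in S2 or embryo extract, with and without added protein.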